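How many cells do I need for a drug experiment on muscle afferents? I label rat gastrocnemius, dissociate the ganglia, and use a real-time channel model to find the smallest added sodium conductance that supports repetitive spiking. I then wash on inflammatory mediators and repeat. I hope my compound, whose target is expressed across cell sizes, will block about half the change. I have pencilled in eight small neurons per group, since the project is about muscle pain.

Best answer: Which cells you pick matters more than how many. Small afferents sit so near repetitive firing that mediators barely lower this threshold, and you would probably miss even complete block. Use neurons over 30 µm that fire transiently, where the threshold should fall by nearly half. Allow spares, as some will not convert before the clamp becomes unstable.

Set the membrane to −65 mV in both conditions. With two-second steps, locate rheobase within 50 pA, then increase conductance, relocating rheobase, until that step gives more than three spikes. Divide by capacitance and calculate Δ as before minus during. A cell made repetitive by mediators alone has a threshold of zero and stays in, so avoid log ratios.

For 80% power at the 5% level, each group needs about 16 × (SD/(fΔ))² cells, with f the fraction blocked. Planning values of Δ = 0.14 nS/pF, SD = 0.09 and f = 0.5 give 27. These values are tentative, so replace them with your own vehicle pilot's. None of this means small neurons ignore inflammation.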